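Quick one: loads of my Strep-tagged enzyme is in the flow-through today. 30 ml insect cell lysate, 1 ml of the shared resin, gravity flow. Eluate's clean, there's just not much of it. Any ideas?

My first suspect is the shared resin, which may not have been regenerated or may be fouled with biotin. Run the flow-through over a little fresh resin. If the enzyme binds, that also rescues today's prep, so keep it cold.

On ordinary Strep-Tactin, HABA should turn the bed evenly red, and a pale bed means blocked or dead sites. Regenerate with 15 column volumes of 1 mM HABA, then wash at pH 8 until the colour clears. Replace it if it stays pale. Strep-Tactin XT needs fresh 10 mM NaOH instead, followed immediately by buffer.

If fresh resin fails too, suspect biotin carried over from the insect medium. Add avidin or BioLock, leave for 15 minutes, spin and reload, and wash the pellet with PBS next time. Check the lysate pH as well, since insect cultures are acidic and binding needs at least pH 7, ideally 8.

Weak binding from a dilute lysate is also possible, particularly with a single tag. Load slowly and keep washing to about five column volumes, or switch to XT resin or a Twin-Strep tag. Overloading is only likely if you already recovered several milligrams.

If it still won't bind, blot the flow-through for the tag. Enzyme without a tag signal points to clipping, so add protease inhibitors and harvest earlier.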